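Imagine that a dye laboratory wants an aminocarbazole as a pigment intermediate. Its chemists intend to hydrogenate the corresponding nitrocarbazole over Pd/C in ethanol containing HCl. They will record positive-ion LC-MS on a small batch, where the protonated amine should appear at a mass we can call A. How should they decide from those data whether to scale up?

Finding A alone cannot establish purity. With Pd/C and HCl, 7′-nitronaltrindole gives some monochlorinated amine. The mechanism is unsettled, so this carbazole needs checking.

Replacing hydrogen with chlorine-35 adds 35 − 1 = 34, while chlorine-37 adds 36. Their natural abundances therefore predict a separate peak containing A + 34 and A + 36 at 3:1, wherever the chlorine sits.

Complete small free-base reductions in HCl and in acetic acid. If only the HCl crude shows that pair, abandon HCl. If both do, trace stray chloride or chlorinated precursor. If neither does, scale up and recheck that crude.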